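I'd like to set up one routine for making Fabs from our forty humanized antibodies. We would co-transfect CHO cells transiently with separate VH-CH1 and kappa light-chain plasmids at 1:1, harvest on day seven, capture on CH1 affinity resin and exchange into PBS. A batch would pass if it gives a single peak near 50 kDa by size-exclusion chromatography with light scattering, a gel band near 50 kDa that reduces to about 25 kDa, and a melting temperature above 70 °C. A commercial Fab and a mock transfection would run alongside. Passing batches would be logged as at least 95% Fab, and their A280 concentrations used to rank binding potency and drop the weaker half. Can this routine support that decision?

The ranking requires A280 to represent a similar fraction of correctly paired Fab in every batch, so the issue is what else could be purified and pass.

Free light chains and their dimers are the usual by-products, but they lack CH1 and should flow through the resin. Aggregates would appear on size exclusion, and the mock transfection covers host proteins that bind the column.

The remaining candidate is a VH-CH1 homodimer. Cells normally retain unpaired CH1 until a light chain arrives, but retention can be incomplete under heavy expression, and dying cells can release material by day seven. Equal plasmid amounts also do not ensure equal chain production. Across forty sequences, a poorly expressed light chain could run short, and escaped heavy fragments carry the very domain used for capture.

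Each chain weighs roughly 24 to 25 kDa, so such a dimer would match Fab within the resolution of size exclusion and light scattering. If disulfide-linked, it would also run near 50 kDa and reduce to about 25 kDa. A melting transition above 70 °C could come from the genuine Fab in a mixture. The commercial standard shows that Fab passes these tests, but not that homodimers fail them.

The homodimer content is unknown and may often be small. However, 20% inactive protein would invalidate the purity label, and 50% would halve apparent potency. Because the error would vary by antibody, it could push good binders below the median cutoff, where candidates are likely to be closely spaced.

As written, the routine therefore cannot justify the 95% label or secure the cut. It should include a second capture on resin specific for the kappa constant domain, so that retained molecules must contain both chains. The existing checks, A280 measurement and potency ranking should then be performed on that material.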